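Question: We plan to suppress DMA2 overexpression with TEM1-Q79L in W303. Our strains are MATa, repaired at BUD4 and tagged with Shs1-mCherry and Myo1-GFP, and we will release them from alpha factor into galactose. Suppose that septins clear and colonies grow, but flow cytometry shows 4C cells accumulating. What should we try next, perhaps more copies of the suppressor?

Best answer: Every test you list, including the extra copies, uses the same parent stock. Whatever that stock contributes will recur faithfully and look like a property of your treatment. Mammalian cultures with unnoticed Mycoplasma, for instance, can give reproducible, sharp RNA fragments after chemotherapy where clean cells give a smear.

Your shared ingredient is repaired BUD4, and it would lead you to blame a weak suppressor. For unknown reasons, TEM1-Q79L restores division by cytometry with W303's native Bud4 truncation but not with the full-length protein. Septin clearance and proliferation return with both.

So vary BUD4 next. Make control, defect, suppressor and combined strains with each allele. Avoid a deletion, which permits septin clearance by itself. Add galactose 30 minutes before G1 release and sample all eight into the second cycle, watching for a returning 1C peak. Spot them all, and add the truncated defect and suppressed strains to your movies. Give each background separate verdicts on clearance, constriction, division and growth.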